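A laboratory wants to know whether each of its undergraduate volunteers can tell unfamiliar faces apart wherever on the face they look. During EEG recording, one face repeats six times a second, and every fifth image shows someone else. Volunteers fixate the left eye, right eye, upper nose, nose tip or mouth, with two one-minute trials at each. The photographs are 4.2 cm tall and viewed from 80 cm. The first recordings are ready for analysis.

These recordings contain two responses. Every image drives activity at 6 Hz, while identity changes add activity at 1.2 Hz and its harmonics. The identity response weakens sharply with small faces, possibly because fine detail is hard to extract in one glance.

These photographs span only 3°. With two minutes per condition, expect only about one adult in seven to be significant at all five positions. Fixation differences do not evidently disappear, and central fixation offers no protection. The 6 Hz response nearly always survives, so it confirms only visual synchronization.

1. Enlarge the faces to at least about 6.7°, here 9.4 cm, and record again. This matters most, as detection plateaus near that size.
2. Estimate the share significant throughout as p^k, for per-condition detection rate p and k conditions. With p near 0.85, five positions give a conservative 44%.
3. Keep several positions. If only one is feasible, fixate just below the nasion, the dip between the eyes, and expect roughly 15% of people to miss significance. This position's advantage is tentative.
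4. Select identity harmonics from the group spectrum, excluding multiples of 6 Hz. For each person and position, sum segments centered on them and pool occipitotemporal electrodes.
5. Calculate z = (target amplitude − noise mean)/noise SD from about 20 neighboring bins, omitting the adjacent and two most extreme bins. Require z > 1.64.
6. Set aside sizes at which most people fail somewhere. Otherwise, flag a preferred position when its baseline-corrected amplitude exceeds the person's median by 2.5 scaled median absolute deviations.
7. Repeat recordings to confirm preferences, and retest at other positions before calling anyone a weak discriminator.

These rough expectations apply to young adults without eye tracking. Longer recordings should help, and other populations or stimuli need piloting.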